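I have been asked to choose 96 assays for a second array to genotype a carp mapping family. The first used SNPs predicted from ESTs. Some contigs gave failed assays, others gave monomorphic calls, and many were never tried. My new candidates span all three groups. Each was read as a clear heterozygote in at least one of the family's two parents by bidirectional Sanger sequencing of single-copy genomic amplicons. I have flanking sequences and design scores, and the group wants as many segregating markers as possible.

A hasty ranking that demoted the previously monomorphic contigs would throw away good markers here.

That penalty belongs to cases where the next candidate is still just a prediction from the same transcript alignment. Bad reads or a rare haplotype can generate several apparent SNPs together, so one monomorphic result makes the others doubtful. A failed assay, being mostly a local matter, carries little such warning.

My candidates have each been seen in the genomic DNA of the actual parents. Their existence no longer depends on the EST reads, and a site heterozygous in a parent should segregate in the offspring. An invariant site elsewhere on the contig does not change that.

What remains uncertain is whether each assay will work, so I will select in the ordinary way. I will pool the three groups, check the genomic flanks for variants under the oligos, and avoid oligo sites that have already failed. Then I will sort by design score and order the best 96, one per contig. I will inspect clusters and segregation as usual when the genotypes arrive.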